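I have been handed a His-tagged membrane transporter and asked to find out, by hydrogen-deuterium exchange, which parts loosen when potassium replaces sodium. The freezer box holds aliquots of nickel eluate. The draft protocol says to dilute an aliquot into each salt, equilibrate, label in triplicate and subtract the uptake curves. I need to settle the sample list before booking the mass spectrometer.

What else comes along with the protein? The eluate contains imidazole, and both tubes would get the same dose. My instinct says it subtracts out, but that assumes both states react alike. In the serotonin transporter, imidazole can increase exchange in potassium while doing little in sodium, which looks just like the loosening I am meant to find. That is only one protein in detergent, so I have to check mine. Triplicates would just repeat any bias, and checking sodium alone could falsely reassure me.

I will first work out residual imidazole and sodium at equilibration and labeling, dividing each eluate concentration by the total dilution so far. Then I will run size exclusion into each salt, hold detergent and lipids steady, and check ligand binding.

To learn whether the dilution shortcut is usable, I need four sample sets: each salt clean, and each with imidazole added back at the same pH. If add-back shifts the potassium-minus-sodium difference beyond replicate error, the shortcut is out. Either way, I will credit potassium only with what the clean pair shows.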